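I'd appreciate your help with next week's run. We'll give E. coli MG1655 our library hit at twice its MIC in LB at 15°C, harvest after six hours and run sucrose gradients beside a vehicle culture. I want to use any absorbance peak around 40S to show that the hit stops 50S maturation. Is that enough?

No. Under exactly those conditions, the only ones for which this is established, vancomycin gives an unexplained particle near 40S without targeting ribosomes.

Run vancomycin at twice its MIC beside your hit and vehicle, harvesting at one and six hours. If both drugs give the peak, its position shows no specific defect at that time, so try the earlier comparison.

Then look for unprocessed 23S rRNA, DeaD and missing late proteins, and for conversion to 50S and 70S after washout. Call the peak a candidate until controls, composition, fate and intact translation agree.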